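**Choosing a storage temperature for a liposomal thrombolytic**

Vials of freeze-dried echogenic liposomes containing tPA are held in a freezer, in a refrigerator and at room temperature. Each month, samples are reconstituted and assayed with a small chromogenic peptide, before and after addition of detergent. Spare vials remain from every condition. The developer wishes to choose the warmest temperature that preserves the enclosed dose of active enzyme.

The small substrate is the critical detail, because it can reach tPA inside reconstituted liposomes. The gain on lysis may therefore miss much of the enclosed dose and rank the temperatures wrongly. Base the decision on activity shielded from the protein inhibitor PAI-1.

For each condition, assay equal-volume aliquots given buffer (A), PAI-1 (B), 0.5% Triton X-100 (C), or Triton followed by PAI-1 (D). Use a two- to fourfold molar excess of active inhibitor, allow five minutes per addition, then dilute and measure initial rates.

The persistent activity in B is the enclosed pool, provided that it withstands more inhibitor, largely vanishes in D, and free tPA is almost completely inhibited. Multiply **B/A** by total activity per vial to obtain the enclosed dose, reporting D/C as background. Choose the warmest condition that keeps this dose acceptably close to that of fresh material.

Evidence is limited and laboratories differ, so check each condition by correcting C for Triton's effect on free tPA. If corrected C clearly exceeds A, use it as the total and replace B/A with 1 − (A − B)/C.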